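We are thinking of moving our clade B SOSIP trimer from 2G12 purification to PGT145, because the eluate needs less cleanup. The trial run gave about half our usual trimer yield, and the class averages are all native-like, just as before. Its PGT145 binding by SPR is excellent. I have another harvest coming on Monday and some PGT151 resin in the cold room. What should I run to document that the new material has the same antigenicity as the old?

Run Monday's harvest over all three resins in parallel, size-exclude the eluates identically, and compare them across the entire epitope map. Include the apex, V3-glycan patch, CD4 site, interface, fusion peptide and gp41.

Your halved yield suggests that PGT145 is keeping a subset of trimers. Their glycosylation can differ from top to bottom, which class averages will miss, and strong PGT145 binding merely confirms what you selected for. My tentative expectation is less VRC01 and PGT121 binding than with either other resin, although the basis is one clade C genotype and yours may behave differently.

Match the SPR capture levels, because rescaling to VRC01 could erase a real difference. Look at response height as well as off-rate: PGT121 can hold on tightly even when fewer sites accept it. From Fab titrations, divide the maximum Fab response by the captured trimer response, then multiply by the trimer-to-Fab mass ratio to get occupancy.

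Where preparations diverge, examine glycans site by site with mass spectrometry. Adopt PGT145 only if the epitopes you depend on hold up.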